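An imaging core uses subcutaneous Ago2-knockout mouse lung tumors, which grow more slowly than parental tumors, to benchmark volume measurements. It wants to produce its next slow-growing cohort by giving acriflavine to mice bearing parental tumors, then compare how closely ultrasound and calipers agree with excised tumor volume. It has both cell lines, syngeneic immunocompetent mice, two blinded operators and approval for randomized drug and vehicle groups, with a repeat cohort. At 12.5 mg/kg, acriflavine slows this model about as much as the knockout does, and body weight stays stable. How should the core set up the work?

Acriflavine does considerably more than mimic the loss of Ago2. It inhibits HIF signaling, intercalates into DNA and may alter immune infiltration (though results on this differ between labs), so similar growth rates do not imply similar biology. That would undermine a mechanistic comparison, but the core only needs slowly growing masses whose dimensions can be checked after excision, and each tumor supplies its own reference.

The relevant risk is that the drug changes how measurable a tumor is. Reduced vascularity or greater necrosis could alter internal echoes, yet ultrasound volume depends on the outer boundary, which should remain visible in a subcutaneous mass. Any resulting error would show up against excised volume, which is the purpose of the benchmark. Local irritation could thicken the skin and inflate caliper readings, but ordinary systemic dosing does not deposit drug beside the tumor. Wasting could change the skin fold too, although stable body weight makes that unlikely.

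Acriflavine is also a yellow fluorescent dye. This could seriously interfere with optical imaging, but neither sound waves nor calipers respond to it. Stained urine or fur might hint at allocation, though knowing the group would not tell an operator the other instrument's reading or the eventual excised volume. The threat to the agreement estimate therefore seems small. A concurrent knockout arm would mostly spend animals confirming a growth match that is already known.

The core should proceed as proposed, randomizing mice with parental tumors to 12.5 mg/kg acriflavine or vehicle and having both blinded operators take ultrasound and caliper measurements through to excision. Bias and limits of agreement against excised volume can then be reported for each method and group, and confirmed in the approved repeat cohort.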